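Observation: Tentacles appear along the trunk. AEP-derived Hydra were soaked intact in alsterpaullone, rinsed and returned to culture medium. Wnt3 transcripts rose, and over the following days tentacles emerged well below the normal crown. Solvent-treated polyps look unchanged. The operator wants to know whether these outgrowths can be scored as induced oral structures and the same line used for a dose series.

Action: Score them and keep the line. AEP is unsuitable when ectopic heads must arise from a prolonged wound, because it then expresses Wnt genes without forming the structures seen in Basel or 105. These polyps received a drug that activates Wnt signaling by inhibiting GSK-3, and the limitation after wounding does not imply any failure with drugs. Count ectopic tentacles per polyp on a fixed day at each dose, and compare with matched solvent controls. No change of strain or amputation is needed.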